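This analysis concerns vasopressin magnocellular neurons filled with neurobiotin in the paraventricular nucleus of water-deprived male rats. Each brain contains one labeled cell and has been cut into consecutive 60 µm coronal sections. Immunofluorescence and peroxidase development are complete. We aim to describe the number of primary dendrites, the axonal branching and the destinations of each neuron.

We will trace every process from the soma and proximal dendrites to its end before classifying it. These neurons can have several axon-like processes, so stopping at one could inflate dendrite counts and conceal projections. Independent axon-like processes, collaterals and ambiguous beaded processes will be tallied separately, and totals reported as minimums with and without the ambiguous group. Wherever label stops at a myelinated tract, we will search along it and in its targets, reporting continuations as inferred. Because supporting evidence is limited, each origin will be verified through focus.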